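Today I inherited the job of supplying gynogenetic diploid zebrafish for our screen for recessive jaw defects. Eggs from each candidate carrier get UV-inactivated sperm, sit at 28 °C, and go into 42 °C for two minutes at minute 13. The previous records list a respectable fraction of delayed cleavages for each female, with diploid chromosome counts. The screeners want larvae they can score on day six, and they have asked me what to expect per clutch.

I cannot answer from these records, because they only establish doubling. A doubled embryo can still be injured by heat, and those deformities would obscure inherited jaw defects. Injury depends on what the egg is doing during the pulse. At minute 13 the pronuclei are still approaching, which is a bad moment. I want the brief pause after they fuse and before prophase, near minute 18.

I will find our own pause using wild-type eggs, fixed every two minutes from 10 to 30 and stained for DNA, α-tubulin and γ-tubulin. Then I will divide several clutches among starts at 13, 16, 18, 20, 22 and 24 minutes, shifting the series if the stains require it. A mesh-bottomed tube will keep the pulses sharp.

I will keep clean stalls at either one or two cells, count normal embryos on day one, and count inflated swim bladders on day six. Healthy larvae divided by embryos treated, times clutch size, gives my forecast. Evidence for the swim bladder benefit is thin, so I will promise nothing before counting.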